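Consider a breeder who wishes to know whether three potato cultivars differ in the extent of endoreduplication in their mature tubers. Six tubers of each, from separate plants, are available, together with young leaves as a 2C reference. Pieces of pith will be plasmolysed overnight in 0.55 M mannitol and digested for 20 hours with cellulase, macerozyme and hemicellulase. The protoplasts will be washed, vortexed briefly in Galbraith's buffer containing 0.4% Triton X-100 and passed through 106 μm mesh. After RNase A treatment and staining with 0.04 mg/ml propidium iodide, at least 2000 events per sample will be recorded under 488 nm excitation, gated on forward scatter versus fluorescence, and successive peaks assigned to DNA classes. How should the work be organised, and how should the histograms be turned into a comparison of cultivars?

Let's start with what reaches the cytometer. Tuber pith is packed with starch, so could our peaks be granules or debris? To fool us, those would have to form discrete, bright populations at successive doublings of the leaf signal. Starch binds little propidium iodide, and debris generally gives a sloping background. Making and washing protoplasts also reduces the debris, and our scatter versus fluorescence gate should separate most of what remains.

Clumps could land at those doublings, but enough of them to distort the proportions should also give triplet peaks at 6C or 12C. With dilute nuclei in detergent, we expect a minor contribution, which we can check by pulse width. We might also lose some large, fragile cells during preparation. That could shift absolute values, but would have to differ substantially between cultivars to alter the ranking, and nothing here suggests that it does.

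So we can proceed as planned. We take pith from the same position in tubers of matched maturity and storage, record their weights, and run perhaps three batches with two tubers of each cultivar per batch. Each cultivar's leaves, stained alike and run at the same settings, locate 2C, meaning the unreplicated somatic genome even in a tetraploid. Logarithmic fluorescence keeps the higher peaks on scale, and the gate must include their greater scatter.

For each tuber, we count the fractions of nuclei at 2C, 4C, 8C, 16C and above. With 2000 gated nuclei, counting error is at most about one percentage point per class. We then calculate mean endocycles per nucleus as f(4C) + 2f(8C) + 3f(16C), and so on. We compare that index by analysis of variance with batch as a block and six tubers per cultivar, followed by Tukey comparisons, and show the class fractions alongside. That gives a sound comparison of pith endoreduplication.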